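A response with capacity to spare can look normal after much of that capacity is gone. In worm germ cells, phosphate groups loosen the protein mesh lining the nucleus. Mutants missing a few attachment sites still release the protein into detergent, yet fail to redistribute it, possibly because extraction demands less loosening.

Sensory neurons offer another example. After prolonged depolarization, they can fire normally to a sudden current step but poorly to a gradual ramp. The step probably gets a spike from the reduced sodium current before the channels inactivate.

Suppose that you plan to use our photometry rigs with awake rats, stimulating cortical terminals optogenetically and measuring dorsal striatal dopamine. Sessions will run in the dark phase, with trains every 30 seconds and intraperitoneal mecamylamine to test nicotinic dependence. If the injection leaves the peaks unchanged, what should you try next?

Such a negative would come from one strong stimulus. Your trains resemble the sudden step, and unblocked receptors, like the remaining phosphates, may be enough. You could abandon a pathway that matters. In mice, even 10 mg/kg systemically can spare the dorsomedial striatal response to frontal terminal stimulation while suppressing visual ones, whereas local infusion removes about 60%. The explanation is untested, and in rats the problem itself is only a suspicion.

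Higher doses bring peripheral effects, and weaker light may not help as a ramp does. We recommend infusing at the recording site through an optofluid cannula, which may require a new cohort. Start from the mouse settings, 2 µg/µL at 0.06 µL/min for ten minutes, recording before and after. If local receptors contribute, peaks should fall further than with saline in the same rats.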